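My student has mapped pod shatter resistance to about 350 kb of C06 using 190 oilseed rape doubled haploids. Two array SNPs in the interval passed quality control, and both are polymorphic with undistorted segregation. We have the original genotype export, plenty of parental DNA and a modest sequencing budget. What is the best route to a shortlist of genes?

Your shortlist depends most on whether both parents carry that interval. A C segment can be replaced by its A counterpart, and some probes apparently read the replacement as another allele. Searching only for sequence variants would miss this.

Start with the original export, sorted by physical position. Look for adjacent probes that fail in one parent and a consistent half of the lines. Your two good SNPs could sit inside such a block. Score it as present or absent, and compare shatter resistance between the groups.

Next, Sanger sequence a parental amplicon whose primers fit both subgenomes. Diagnostic positions show two peaks when both copies exist, and only the A peak when C is missing.

If loss is indicated, buy roughly tenfold long-read coverage and exclude secondary alignments. Relative to chromosome averages, C and A depths near zero and two indicate replacement, while zero and one indicate deletion. Shortlist every lost, duplicated or interrupted gene for functional testing.

The evidence for such concealment is narrow. If calls and depth are normal, compare alleles as usual.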